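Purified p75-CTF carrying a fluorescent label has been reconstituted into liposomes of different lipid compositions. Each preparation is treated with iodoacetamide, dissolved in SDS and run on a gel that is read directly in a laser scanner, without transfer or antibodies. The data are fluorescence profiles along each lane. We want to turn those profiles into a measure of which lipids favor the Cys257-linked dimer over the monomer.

Let M and D be the fluorescence loaded as monomer and dimer. Only fractions a and b of them reach their proper bands. If sample preparation also splits a fraction r of the dimers, the measured ratio is

R = b(1 − r)D / [a(M + rD)].

Omitting reductant makes r zero, leaving R = (b/a)(D/M). Yet unreduced p75-CTF can smear and yield little monomer, probably owing to aggregation. If a is half of b, R doubles. Direct scanning cannot help, because the loss precedes detection.

Strong reduction, as with conventional 5% β-mercaptoethanol, pushes r toward one and R toward zero. We therefore need a dose that raises a while keeping r small. Such a window exists because the transmembrane disulfide survives enough β-mercaptoethanol to clear the smear.

Accordingly, dissolve every preparation in SDS sample buffer with 1% β-mercaptoethanol. Fix the heating and time in buffer, since both influence r. This starting value derives from one laboratory's blots, so scan one preparation at 0%, 1% and 5% in well-spaced lanes, adjusting downward for lost dimer or slightly upward for residual smear. Because a, b and r remain unknown, use R only to compare identically handled preparations.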